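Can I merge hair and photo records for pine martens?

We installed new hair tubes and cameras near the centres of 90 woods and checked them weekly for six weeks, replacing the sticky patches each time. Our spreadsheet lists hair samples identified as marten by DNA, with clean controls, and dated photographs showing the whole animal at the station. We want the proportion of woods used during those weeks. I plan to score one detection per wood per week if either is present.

Yes, go ahead. Merging misleads when an unused site can yield a record, as when old scat is judged fresh or a distant call is placed inside a plot. Then you would grade observations as ambiguous or unambiguous and estimate true and false detection for each sign.

Your records are all unambiguous already. Identified hair on a new patch establishes species, place and week, as does a clear dated photograph. Fit the ordinary occupancy model, with use z ~ Bernoulli(ψ) and weekly detection y ~ Bernoulli(z·p), and report ψ with its interval.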